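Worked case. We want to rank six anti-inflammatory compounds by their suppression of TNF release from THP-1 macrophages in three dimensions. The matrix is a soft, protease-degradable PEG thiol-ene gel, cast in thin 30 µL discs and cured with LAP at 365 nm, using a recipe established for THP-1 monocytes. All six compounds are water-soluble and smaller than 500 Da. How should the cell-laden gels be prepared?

Drug access is the natural worry, but soluble molecules this small diffuse readily through a thin hydrogel. The less obvious issue is that the recipe was established for cells in one state, and the assay needs them in another. Differentiation changes a cell's attachments, metabolism and defences, so a treatment that it tolerates beforehand may injure it afterwards.

Here that treatment is encapsulation. It is tempting to make one batch of macrophages on plastic, lift them and divide them among the gels. Yet such cells can survive poorly under curing conditions that suit monocytes. Sensitivity to radicals is suspected, although detachment or unsuitable adhesion ligands may contribute. The screen would then have a weak TNF signal, and would rank the compounds on whichever cells remained.

Therefore encapsulate first and differentiate second. Suspend untreated monocytes in precursor at 5 million cells/mL, and cure at 10 mW/cm² for two minutes. Give each gel 500 µL of RPMI with 10% serum and 200 nM PMA for 72 hours, leaving some without PMA as controls. Wash at least twice and change to PMA-free medium before dosing and stimulation.

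Laboratories report mixed results, so verify the preparation before screening. Count live and dead cells in confocal stacks on days 1, 3 and 7, and check that cells released with collagenase resemble plastic-differentiated macrophages in CD11b and CD68 staining.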